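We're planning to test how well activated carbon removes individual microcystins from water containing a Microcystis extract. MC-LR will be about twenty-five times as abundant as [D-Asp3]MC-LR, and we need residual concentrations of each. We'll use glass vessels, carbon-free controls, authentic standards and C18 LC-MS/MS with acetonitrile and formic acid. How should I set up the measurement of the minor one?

Losses to the vessels are the obvious worry, but your carbon-free controls will account for those. The harder part is following a rare compound among close relatives. If some coincide with it in the property you measure, you end up following the group and overestimating the individual.

People studying reverse transcriptase encounter this when they identify products by length. The enzyme can jump to the wrong template and still make something of the expected size, so they have to sequence the band to learn how much is the intended product.

For you, mass and retention are as ambiguous as length. MC-LR can bring along isomers missing an Adda backbone methyl, which coelute with [D-Asp3]MC-LR and share its fragments at 135.1 and 213.1. Both routine identity checks can pass while residual concentrations read high. Percentage removal could err either way, depending on how those isomers adsorb.

Build the method around fragments that pinpoint the absent methyl. Use 981.5 → 539.3 for quantitation and 375.2 for qualification, and verify separation from [Dha7]MC-LR, which shares 539.3. Follow 553.3, 361.2 and 585.3 before and after treatment to see whether Adda variants lie under the peak. The selective ions are weaker, so establish their quantitation limits in treated water, and lengthen dwell times or concentrate the samples if the residuals fall below them.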